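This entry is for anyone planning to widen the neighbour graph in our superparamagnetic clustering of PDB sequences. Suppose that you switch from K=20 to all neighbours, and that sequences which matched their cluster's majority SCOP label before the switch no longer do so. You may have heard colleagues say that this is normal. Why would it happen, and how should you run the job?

The effect is real. In this comparison, previously clustered sequences account for most of the extra errors, while roughly nine newcomers in ten get the right label. Its cause remains unsettled, but you can gain coverage without knowing the cause.

1. Score shared, gained and lost sequences separately, because a total cannot show where errors arose.
2. Exclude pairs with E above 0.1 to remove weak matches, and use d = −1/log10(E) so that stronger matches lie closer.
3. Cluster at K=2 over temperatures from 0.0001 to 2. Take the leaves, which melt without producing two or more subclusters of at least three sequences, as these end the hierarchy's branches.
4. Freeze their membership, so that later rounds cannot undo it.
5. Keep each leaf's member with the least summed distance to its fellows, so that the leaf continues as one central point.
6. Cluster those points with the unassigned sequences at K=6, then repeat at 20, 64 and all neighbours. This improves on K=20 in both coverage and error rate.

Use the staged result for annotation.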